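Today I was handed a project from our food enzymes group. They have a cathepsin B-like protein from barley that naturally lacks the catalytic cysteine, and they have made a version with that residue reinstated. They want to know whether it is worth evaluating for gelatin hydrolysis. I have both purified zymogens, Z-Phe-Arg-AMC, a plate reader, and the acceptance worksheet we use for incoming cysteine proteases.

Normally I would activate a stock and count only activity abolished by 10 µM E-64, but that assumes a stable enzyme with normal binding. This protein's other substitutions remain, so it might work while resisting E-64 and escaping probe labeling. It might also digest itself rapidly. The precedent is slim and may not extend to barley, so I will check.

Timing comes first. I will expose both zymogens to immobilized pepsin at pH 4 and room temperature, sampling closely over the first minutes. Each aliquot gets 10 µM pepstatin A, a spin, and an immediate read with 25 µM substrate and 2 mM DTT at several pH values.

My verdict will rest on the unmutated parent. I need reproducible initial rates that climb with processing and concentration while the parent and a pepsin-only mock match the blank. I also need gelatin digestion with pepstatin present and a gel showing that the processed parent survived.

If those hold in an independent preparation, I will report activity even with weak inhibition, and flag any instability separately.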